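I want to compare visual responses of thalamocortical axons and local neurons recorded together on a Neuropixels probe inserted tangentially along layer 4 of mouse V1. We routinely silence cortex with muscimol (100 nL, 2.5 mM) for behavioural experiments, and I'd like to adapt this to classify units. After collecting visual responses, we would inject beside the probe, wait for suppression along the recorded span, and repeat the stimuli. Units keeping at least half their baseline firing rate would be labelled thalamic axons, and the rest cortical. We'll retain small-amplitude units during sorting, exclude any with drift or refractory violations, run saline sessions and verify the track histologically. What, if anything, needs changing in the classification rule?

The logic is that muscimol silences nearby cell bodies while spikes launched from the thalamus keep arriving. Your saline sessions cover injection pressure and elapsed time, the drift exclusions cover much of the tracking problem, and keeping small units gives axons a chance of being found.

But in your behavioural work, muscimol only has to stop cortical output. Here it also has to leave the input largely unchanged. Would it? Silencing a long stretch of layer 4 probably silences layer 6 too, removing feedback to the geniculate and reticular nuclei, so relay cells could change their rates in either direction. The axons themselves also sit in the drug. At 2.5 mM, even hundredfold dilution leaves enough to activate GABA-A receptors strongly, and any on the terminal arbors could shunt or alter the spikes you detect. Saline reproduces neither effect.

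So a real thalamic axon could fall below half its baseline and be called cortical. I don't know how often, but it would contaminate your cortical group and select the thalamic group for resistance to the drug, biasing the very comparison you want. So what would still distinguish an axon that had lost most of its spikes? The retina continues to drive its cell body, while a cortical cell bathed in muscimol should barely fire at all. Even a small remainder is informative if the surrounding neurons are quiet.

No argument from anatomy will tell you how small that remainder gets. What little has been measured suggests that thalamic axons may keep only about a fifth of their rate, with local cells close to zero. Reports are mixed and the mechanism is uncertain, but a fall like that would put most of your axons in the cortical group.

I'd replace the 50% rule with a comparison against neighbours in the same session. Call a unit a putative thalamic axon if it goes on firing where they have stopped and its baseline waveform has a brief spike with a slower, widespread second peak. Call it cortical if it is somatic in shape and silenced, and leave the rest unlabelled.

To see whether this holds on your rig, finish an early recording by silencing the geniculate. The surviving spikes should disappear if they are thalamic. Then make your visual comparison from the responses collected before any drug.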